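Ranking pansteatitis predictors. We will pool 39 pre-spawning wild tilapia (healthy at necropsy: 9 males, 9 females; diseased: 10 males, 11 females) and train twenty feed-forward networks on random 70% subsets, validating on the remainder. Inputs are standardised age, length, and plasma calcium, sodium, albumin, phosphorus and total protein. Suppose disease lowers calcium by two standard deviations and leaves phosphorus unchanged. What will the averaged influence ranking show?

A feed-forward network comes to rely on inputs that reduce its classification error, so influence broadly follows how well each variable separates the classes. Standardising removes the effect of units, and averaging twenty networks smooths the variation from random starting weights and training sets of only about 27 fish.

Sex could matter because males tend to be larger and pre-spawning females carry vitellogenin, which raises plasma calcium and phosphorus. To masquerade as disease, however, sex would have to differ between the classes, and females make up 50% of healthy fish and 52% of diseased fish. Pooling therefore mainly adds spread within both groups, against which a calcium shift of two standard deviations remains a strong signal.

Calcium should rank at or near the top, with lower values predicting disease, and phosphorus should rank well below it. Phosphorus will still receive some weight through chance patterns and its correlations with other inputs. Individual networks will shuffle the weaker predictors, and whether calcium comes first outright depends on how strongly disease shifts the remaining variables.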